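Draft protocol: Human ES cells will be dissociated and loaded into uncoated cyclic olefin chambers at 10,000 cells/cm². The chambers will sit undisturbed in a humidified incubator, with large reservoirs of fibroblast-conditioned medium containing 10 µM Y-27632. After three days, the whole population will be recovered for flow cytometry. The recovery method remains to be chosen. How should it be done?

Comments: Evaporation should be minor, given the humidity and large reservoirs.

Recovery depends on where the cells are, which an uncoated surface alone cannot tell you. Media and protective drugs can change what cells adhere to. If they do so here, simple flushing would collect a small, unrepresentative fraction.

With this medium and continuous dose, sparse human ES cells attach to untreated polystyrene and self-renew largely separately. Their myosin II-dependent junctions weaken, while the attachment mechanism remains unknown. Your polymer is different, so attachment is a suspicion to test.

1. Seed a spare chamber and an untreated polystyrene dish from the same suspension, with identical medium and density.
2. On day 3, collect the liquid, rinse gently, and examine both floors for compact, separate cells.
3. Apply trypsin-EDTA, and count the released and floating cells separately.
4. If the chamber retains cells, include trypsinisation in every harvest, pool both fractions, and check that the floor is clear.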